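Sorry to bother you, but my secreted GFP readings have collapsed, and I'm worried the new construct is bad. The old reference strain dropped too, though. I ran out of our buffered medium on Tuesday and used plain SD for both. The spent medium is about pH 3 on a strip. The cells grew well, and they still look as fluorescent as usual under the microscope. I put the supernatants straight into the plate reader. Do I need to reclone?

No, there's no reason to reclone. The unbuffered medium is almost certainly responsible, since your reference strain dropped too. GFP loses most of its fluorescence below about pH 5 and is essentially dark at pH 3. The cells still look normal because they control their internal pH.

To check, add about a tenth of a volume of 1 M Tris at pH 8 to any leftover supernatant, confirm with a strip that it reaches pH 7 to 8, and reread after 30 minutes alongside a medium blank treated the same way. If the signal returns, you have your answer. Recovery may be partial or absent, because long exposure to acid can unfold GFP and leave it open to proteases, so don't use these samples to compare the strains.

For real numbers, regrow both in your usual buffered medium, or in SD with 100 mM potassium phosphate at pH 6.5, and check the pH at harvest. It's worth bringing all supernatants to the same pH before reading as a routine, since even modest drift changes the signal.

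I'd expect the reference to bounce back. Only if it does and the new strain stays low would I look at the construct, starting with an anti-GFP blot of cells and medium.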